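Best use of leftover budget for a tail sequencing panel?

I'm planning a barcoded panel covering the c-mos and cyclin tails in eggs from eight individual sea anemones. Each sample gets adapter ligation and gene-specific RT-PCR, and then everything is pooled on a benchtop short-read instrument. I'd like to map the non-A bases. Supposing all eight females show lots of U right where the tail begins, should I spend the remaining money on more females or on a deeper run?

Best answer: Spend it on ribodepleted RNA-seq of eggs at the same stage, prepared separately with no adapter-anchored, gene-specific PCR. Your eight samples share one workflow, so they can agree beautifully and share its bias too. That goes for extra females and extra depth as well.

On these messages, amplicons put U roughly level with A at the first tail base, while RNA-seq gives around a tenth as much U. My bet is that the amplicon workflow exaggerates it, though I couldn't tell you at which step.

For each transcript, pull the reads spanning the UTR and tail, and use the genome to check where the UTR stops. Then work out U count divided by tails reaching that position, base by base. You only need a few dozen spanning reads to see a gap that big. Ask whether both methods find non-A bases, in similar amounts and in the same places. Don't crown RNA-seq as correct, since it can differ sharply even from direct RNA sequencing.

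Order that library, and base your map on what the methods share.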